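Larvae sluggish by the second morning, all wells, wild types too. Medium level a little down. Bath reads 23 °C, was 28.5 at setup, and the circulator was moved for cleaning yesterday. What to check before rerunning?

Check the circulator first. A drop from 28.5 to 23 °C is enough to make every larva sluggish, and a bath at about room temperature suggests that heating or flow stopped after the move. Confirm the reading with a separate thermometer, then check that the unit is powered, actually running and still set correctly, since some return to standby after being unplugged. Look at the reservoir too, because a low level after cleaning can trip the heater cutoff.

The quickest way to locate the fault is to compare the reservoir with the bath. If both are cold, suspect power, settings or the heater. If the reservoir is warm and the bath is cold, look for kinked or swapped hoses, a closed valve or an airlock, and confirm that water is coming back through the return line. If it still won't hold temperature, borrow another circulator or use a thermostatic aquarium heater and small pump in the reservoir.

The slight loss of medium is probably ordinary evaporation and is unlikely to explain this. For a rerun at 4 to 7 dpf in 650 µl wells, you can prevent it by filling to the rim and sealing with optical qPCR film, excluding any wells with bubbles. If the plate stays open, top up each morning with deionised water at 28.5 °C, since extra medium would add to the salts left behind.

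Rewarm the current plate gradually and watch it for a few hours. Recovery would support temperature as the cause. If the larvae stay slow, compare them with siblings from the incubator, make fresh medium, check the light schedule, and find out whether any cleaning agent could have reached the wells. The activity traces should also show a decline beginning after the move. Data from before then may be usable, but exclude everything afterwards, and use fresh larvae for the rerun because cooling also slows development.

Before loading them, run the box overnight on its normal light cycle with a logging probe in a water-filled well, aiming to stay within about 0.5 °C of target. Leave a logger in the bath for real runs, and recheck the flow whenever anyone moves the equipment.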